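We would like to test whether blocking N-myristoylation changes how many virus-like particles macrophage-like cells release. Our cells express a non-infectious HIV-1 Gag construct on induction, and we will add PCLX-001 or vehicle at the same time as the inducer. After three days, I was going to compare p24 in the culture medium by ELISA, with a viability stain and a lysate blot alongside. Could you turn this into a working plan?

Make pelleted Gag your main readout. ELISA counts soluble and particle-associated antigen together, and the total can move opposite to particle production. In one engineered, protease-deficient THP-1 line, 1 µM PCLX-001 for 72 hours roughly triples supernatant p24 while particle release becomes undetectable and cellular Gag stays unchanged. The excess is probably unassembled Gag, though whether living cells release it or damaged ones leak it is unresolved.

1. Set up matched treated and vehicle cultures, with extra medium for a recovery control. Check toxicity in your cells. That THP-1 line has normal viability at 1 µM, but 2 µM is toxic.
2. Collect the medium and keep the cells for your stain and lysate blot. A normal stain cannot validate the ELISA, and it can miss cells that have already lysed.
3. Clear the medium at 3,000 g for 10 minutes, and set some aside for ELISA.
4. Spike an additional treated sample with 4 ml of vehicle supernatant. This tests whether you can recover particles from treated medium.
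5. Spin equal volumes of the test samples, along with the control, through 20% sucrose at 35,000 rpm in an SW 55 Ti rotor for 1 hour at 4°C. This step separates particles from soluble antigen and requires an ultracentrifuge.
6. Resuspend each pellet in 100 µl and blot 30 µl for Gag, keeping the bands in the linear range.
7. Look at the vehicle and spiked lanes first. If either is empty, fix recovery or detection and repeat. If both show Gag, report an empty treated lane as below detection.
8. Calculate treated divided by vehicle for both assays. If they change in proportion, ELISA tracks pelleted Gag for that treatment, dose and time. If the factors differ, even in the same direction, report pelleted Gag.

Label the ELISA values as total extracellular antigen, and base your conclusion about release on the pellets.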